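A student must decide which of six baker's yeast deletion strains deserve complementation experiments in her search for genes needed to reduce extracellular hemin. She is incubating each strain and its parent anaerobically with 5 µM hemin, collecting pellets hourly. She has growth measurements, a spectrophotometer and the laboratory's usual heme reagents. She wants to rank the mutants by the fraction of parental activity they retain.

A ranking made by putting the usual 40% pyridine reagent on these pellets could make a defective mutant look competent. To see why, follow the signal from cell to cuvette.

Let H be the recovered heme concentration and f the fraction reduced during incubation. Ferrous heme bound to pyridine absorbs at 557 nm, so the blanked, baseline-corrected peak is kHf, where k combines absorptivity and path length. Dithionite reduces everything, giving kH. The ratio is f.

Now suppose extraction reduces a fraction x of the remaining ferric heme. The ratio becomes f + x(1 − f). For a given x, the least active strains gain the most. With 40% pyridine on cells, x grows as the sample waits, probably because damaged membranes release reductants. No established correction exists, so x must be kept small at the bench. At 10–20% pyridine, signals stay fairly steady even in alkali. The procedure follows from this.

1. Work anaerobically with fresh, deoxygenated solutions. Omit ferricyanide, which would erase f.
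2. **Suspend each pellet of 5–10 OD600 units in 600 µL of 10% pyridine in 0.2 M NaOH for just 1–2 minutes**, then spin at full speed.
3. With the cells gone, reach 20% pyridine by mixing 500 µL supernatant, 125 µL phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH.
4. Seal 900 µL and record 500–600 nm four times within 15 minutes. The peaks should agree, although agreement cannot exclude fast reduction during extraction.
5. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH, rescan, and calculate 100 × A557 before / A557 after.
6. Fit these percentages against incubation time with a free intercept, because up to about a fifth may appear reduced at the outset.
7. Divide each mutant's slope by the parent's at equal cell number, and pursue the lowest ratios.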